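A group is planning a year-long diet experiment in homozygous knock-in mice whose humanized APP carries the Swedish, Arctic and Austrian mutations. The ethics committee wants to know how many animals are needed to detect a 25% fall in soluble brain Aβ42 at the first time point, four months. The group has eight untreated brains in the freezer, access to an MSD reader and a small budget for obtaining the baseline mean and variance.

A hasty calculation could mistake noise near the assay floor for variation between mice and demand too many animals. Young brain contains little Aβ, so kit choice comes first.

It is tempting to reject 4G8 detection because its epitope includes the Arctic site. Yet the 4G8 panel can be more sensitive than the 6E10 panel in this tissue, and it is the one to buy if funds cover only one. The evidence is thin, so preferably run serial dilutions of one pooled extract on both. Keep the kit that quantifies Aβ42 at the greatest dilution with acceptable linearity and spike recovery.

Then measure each brain, starting with undiluted soluble extract. For 80% power at a two-sided 5% significance level, animals per group are approximately 16 × (CV/0.25)², where CV is the standard deviation divided by the mean.

Even the better kit may under-read Arctic peptide. A constant detection factor cancels in both the CV and the fold change between homozygous groups, but absolute concentrations require Arctic peptide standards.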